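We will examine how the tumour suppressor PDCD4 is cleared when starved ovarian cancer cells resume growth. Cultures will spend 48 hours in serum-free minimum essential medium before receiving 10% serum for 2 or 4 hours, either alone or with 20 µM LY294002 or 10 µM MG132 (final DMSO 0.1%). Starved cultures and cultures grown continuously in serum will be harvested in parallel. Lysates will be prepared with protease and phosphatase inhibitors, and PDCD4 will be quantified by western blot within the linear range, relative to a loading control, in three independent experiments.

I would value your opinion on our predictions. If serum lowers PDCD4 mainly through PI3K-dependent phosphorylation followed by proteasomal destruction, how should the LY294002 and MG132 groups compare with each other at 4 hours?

The two inhibitors interrupt successive steps of the proposed route. LY294002 prevents the signalling through Akt and S6 kinase that marks PDCD4 for ubiquitination, while MG132 allows that marking but blocks destruction. If this route accounts for most of the loss, either block should preserve most of the protein accumulated during starvation.

Could effects on synthesis separate the groups? PI3K inhibition can favour PDCD4 expression, and MG132 can dampen translation while also blocking basal turnover. However, both groups start with the same large pool, and over four hours these effects should be modest beside the serum-driven loss. Ubiquitinated forms are also unlikely to drain the main band greatly, since deubiquitinases continually trim them.

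At 4 hours, therefore, the LY294002 and MG132 groups should have broadly similar total PDCD4, near the starved level and clearly above serum alone. Your model predicts no particular ranking between them. Their expected difference is in phosphorylation, with the retained protein largely unphosphorylated at Ser67 under LY294002 and phosphorylated under MG132.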